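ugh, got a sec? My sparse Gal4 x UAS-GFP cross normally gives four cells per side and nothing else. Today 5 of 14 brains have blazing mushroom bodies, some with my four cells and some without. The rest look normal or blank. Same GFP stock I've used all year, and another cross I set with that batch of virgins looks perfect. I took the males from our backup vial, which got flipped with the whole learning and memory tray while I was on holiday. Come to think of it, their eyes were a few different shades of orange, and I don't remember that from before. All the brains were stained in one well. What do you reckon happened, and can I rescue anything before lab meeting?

I reckon your backup vial picked up a mushroom body Gal4 from the learning and memory tray. The mixed eye shades suggest different mini-white insertions or copy numbers, and your four patterns fit progeny inheriting your driver, the stray one, both or neither. Brains with both suggest the lines had already interbred in the vial. The good sister cross clears your virgins, and the shared well argues against staining trouble.

You can probably rescue both some images and the line:

1. For lab meeting, image the brains with four cells per side and no mushroom body signal, and check their positions and projections against your old stacks. Show them as provisional, with the counts for all four classes. Use earlier crosses for quantification, and leave out the brains with both patterns.

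2. Quarantine the backup and anything set from it since your holiday. Check your main stock for uniform eye color, comparing flies of the same age and sex, since both affect the shade. Tell whoever keeps the tray, as flies may have gone both ways.

3. If the main stock looks clean, cross it to your GFP virgins today. You'll have adults in about ten days at 25 °C. Check 10 to 15 brains, then make a new backup from that stock. Mushroom bodies this bright will probably show in freshly dissected brains without staining.

4. If the main stock is mixed or gone, request a fresh copy. If the line is irreplaceable, cross about ten males individually to suitable balancer virgins, establish lines from single balanced sons, and test each against GFP. Keep only those giving your four cells alone, since eye color won't reliably identify the driver.

For quick supporting evidence, dissect a few more progeny unstained and compare the mushroom body pattern with the drivers on that tray. Keep the new backup on a separate tray, flipped on a different day from your main stock.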